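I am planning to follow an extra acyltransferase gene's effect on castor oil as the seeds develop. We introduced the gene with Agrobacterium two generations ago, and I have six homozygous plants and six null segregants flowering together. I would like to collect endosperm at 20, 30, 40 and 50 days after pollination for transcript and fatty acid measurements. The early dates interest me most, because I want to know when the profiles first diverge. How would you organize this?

Data like these come from seeds that inherit a gene and express it as they grow undisturbed. Each harvested fruit gives a snapshot of current transcripts and of the lipids accumulated up to that day.

Young castor seeds become a problem when bacteria are injected into them and they must then stay on the plant for weeks. Injection at 20–30 days causes nearly all to abort, which pushes such work to about day 40. Your gene went in two generations ago, so these seeds face no injection. Go ahead with all four dates and an ordinary allowance of spare fruits.

1. Intermix the two genotypes in the greenhouse and give them the same water, light and feeding.
2. Bag the flower clusters, self-pollinate them and label each flower with its date.
3. Assign fruits on every plant at random to the four harvests. Two fruits per date from each of twelve plants comes to 96, with a few extras for natural drop.
4. Collect at a consistent time of day. Dissect the endosperm promptly, freeze it in liquid nitrogen and store it at −80 °C. If the youngest seeds provide too little tissue, pool additional fruits from the same plant.
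5. Use part of each sample to measure the transcript against reference genes that are stable across these stages.
6. Freeze-dry and weigh the remainder, add an internal standard, prepare fatty acid methyl esters and run gas chromatography in randomized order.
7. Model genotype, age and their interaction, with plant as a random effect. Report the difference at each age with confidence intervals adjusted for the four comparisons.

Show absolute amounts as well as percentages, since membrane lipids contribute heavily before storage oil builds up. If the plants all descend from one transformation event, confirm any effect in an independent line.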